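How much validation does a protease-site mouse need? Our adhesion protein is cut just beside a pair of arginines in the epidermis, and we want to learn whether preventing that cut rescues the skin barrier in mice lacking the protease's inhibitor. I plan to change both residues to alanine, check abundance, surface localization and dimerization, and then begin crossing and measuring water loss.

Best answer: Those checks can pass a badly defective protein. They miss the defect in double-alanine EpCAM, whose homozygous mice die young with leaky guts, much like knockouts. Replacing just the arginine before the cut (P1) with glutamine or leucine stops most excess EpCAM cleavage and gives milder, later illness.

Whether your protein tolerates two substitutions is an open question. Start with P1 alone, and blot for cleavage in cells and skin. Then compare homozygotes with wild-type littermates, substrate knockouts and protease knockouts for survival, histology and water loss. Begin rescue crosses only with an allele clearly distinct from the substrate knockout.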